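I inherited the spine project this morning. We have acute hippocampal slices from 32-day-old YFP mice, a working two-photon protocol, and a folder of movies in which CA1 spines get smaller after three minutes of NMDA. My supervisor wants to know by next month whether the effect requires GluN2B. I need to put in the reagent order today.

My reflex is to order Ro 25-6981, but what must I actually block? This shrinkage runs on agonist binding and the GluN2B tail, without needing current. With that allosteric drug I could halve the current, watch the spines shrink anyway, and wrongly dismiss GluN2B.

I need competition at the subunit's glutamate site, so I'm ordering conantokin-G. Slices will sit in 2 µM for 40 minutes before I record, and it stays in throughout. If GluN2B matters, treated animals should show much less volume loss than vehicle controls at 50–60 minutes.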